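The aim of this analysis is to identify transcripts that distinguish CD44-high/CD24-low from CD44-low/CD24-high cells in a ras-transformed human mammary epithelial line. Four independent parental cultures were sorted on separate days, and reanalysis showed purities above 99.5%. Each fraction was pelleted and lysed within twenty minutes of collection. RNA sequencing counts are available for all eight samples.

Most analysts would begin with a paired comparison using the sort labels, and that is correct here. Labels become doubtful when fractions are expanded attached in mammosphere medium, where stem-like cells can yield epithelial progeny and non-stem cells die. Reports of this vary, so expanded cultures need restaining. These samples were lysed straight after collection and had no opportunity to drift. We will therefore fit a negative binomial model with parental culture and fraction as terms, check that CD24 expression agrees with the gates, and report genes at a 5% false discovery rate.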